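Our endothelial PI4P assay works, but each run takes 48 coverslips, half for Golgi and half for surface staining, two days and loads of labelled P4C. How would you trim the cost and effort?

I'd first try measuring both pools in the same cells, taking you from 48 samples to 24. PI4P antibodies need separate protocols, but recombinant P4C can label the Golgi and surface together.

Fix for 20 minutes in 4% formaldehyde plus 0.2% glutaraldehyde, prewarmed to 37°C, and quench. Stain on ice with 500 nM P4C, 0.5% saponin and 5% BSA in PIPES buffer, then measure within GM130 and surface marker masks. Endothelial cells may differ, so confirm once that this reproduces your known responses in both pools.

Then move to glass-bottomed 96-well plates. A multichannel pipette replaces all the coverslip handling and mounting, and 35 to 40 µl covers a well. Check that your cells form a normal monolayer on the coated glass.

Run your current probe concentration against twofold, fourfold and eightfold dilutions, with a few coverslips as a reference. Choose the lowest that preserves your control versus inhibitor difference. If you already stain on 20 µl drops, these plates save only labour, so use 384-well plates or small-well slides to save probe too.

Next, trim the replicates. Duplicate wells with five to ten fields each are usually enough, since independent cultures provide your statistical power.

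To finish in one day, stain for 45 to 60 minutes, postfix in 2% formaldehyde and image in buffer using saved positions. Label one large batch of P4C and freeze single-use aliquots to cut waste.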